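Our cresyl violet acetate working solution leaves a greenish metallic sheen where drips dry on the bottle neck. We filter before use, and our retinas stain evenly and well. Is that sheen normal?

Yes, that's normal. Cresyl violet, like many strongly coloured dyes, dries to a film that reflects light with a greenish metallic lustre. With your retinas staining evenly and well, there's no reason to change anything.

Keep filtering as you do, and wipe the neck after pouring so that dried flakes don't fall in and the cap seals properly.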